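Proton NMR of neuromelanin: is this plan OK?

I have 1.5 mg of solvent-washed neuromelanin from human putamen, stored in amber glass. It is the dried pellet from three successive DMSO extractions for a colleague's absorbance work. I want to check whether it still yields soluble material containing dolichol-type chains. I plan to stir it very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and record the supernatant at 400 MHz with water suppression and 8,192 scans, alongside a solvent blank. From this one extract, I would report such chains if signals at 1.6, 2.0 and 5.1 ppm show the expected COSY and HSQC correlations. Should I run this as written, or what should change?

The pellet's history deserves the most thought, because yours will be its fourth exposure to DMSO. If the dolichol-type material dissolved freely, three extractions could have removed nearly all of it. However, long polyisoprenoid chains are poorly suited to so polar a solvent, and in neuromelanin they are closely associated with an aggregated pigment matrix. Release limited by solubility or slow diffusion would leave a reservoir, making another yield plausible. Whether anything still comes out is also exactly your question, so the earlier extractions don't undermine the design.

Sensitivity is better than 1.5 mg suggests, because the repeating units pile their signals onto nearly the same shifts. If just 20 micrograms of chains dissolved, you would have roughly 0.4 mM isoprene units in 0.7 mL. That is comfortably visible with 8,192 scans at 400 MHz and within reach of COSY. HSQC would need a long acquisition, especially for the olefinic correlation, but a shortfall there would leave you without an assignment rather than with a false one.

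Contamination could supply aliphatic peaks, but ordinary unsaturated fatty chains have olefinic protons nearer 5.3 ppm, and their 1.6 ppm signal comes from methylene groups. Skin squalene is a closer mimic, yet its internal trans methyl carbons lie near 16 ppm, whereas dolichol's predominant cis methyls lie near 23 ppm. Your expected HSQC correlations already make that distinction, and the blank covers the solvent. Water in DMSO appears near 3.3 ppm, well clear of all three signals, while two days of gentle stirring gives the dried pellet time to rewet.

Run it as written. I am fairly confident the plan will detect a meaningful release, although I can't predict how much this pellet has left to give. If the three signals show the expected correlations and are absent from the blank, report that it still yields soluble material containing dolichol-type chains.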